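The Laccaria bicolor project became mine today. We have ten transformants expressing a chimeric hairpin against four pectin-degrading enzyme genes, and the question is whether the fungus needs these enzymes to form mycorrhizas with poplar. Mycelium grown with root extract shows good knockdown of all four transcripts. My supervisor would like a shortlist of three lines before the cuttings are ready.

These numbers came from mycelium in flasks, where RNA is easy to collect, and they reflect how the family is regulated there. Living roots supply different signals, which extract cannot be trusted to reproduce. A gene silenced in the flask may escape or overshoot wild type in the host, even with a constitutive hairpin. The evidence comes from a few pathogens, so I must check it in our mutualist.

The shortlist will therefore wait. I will inoculate poplar with all ten lines, wild type and an empty-vector control, using at least three biological replicates. A wild-type time course will tell me which early and established stages cover every target's induction.

I will assay each target and the untargeted paralogs with primers outside the hairpin fragments, normalize to stable fungal references, and compare with wild type in roots of the same age. I want independent lines with all four genes down in roots. If one gene always escapes, I must redesign the construct or leave that gene out of our claim.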